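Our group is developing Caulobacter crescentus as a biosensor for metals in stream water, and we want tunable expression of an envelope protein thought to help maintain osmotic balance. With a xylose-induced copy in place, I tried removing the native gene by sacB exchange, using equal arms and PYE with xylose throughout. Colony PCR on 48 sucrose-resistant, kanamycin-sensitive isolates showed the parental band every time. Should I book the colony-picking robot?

What catches my eye is that you are altering an osmotic balance gene in PYE, a medium of low osmolarity. Depletion strains for the glucan synthase OpgH can fail to be built there, yet can be made in M2G minimal medium with inducer and afterwards grow normally in induced PYE cultures. Your mutant may face a similar barrier. Getting 48 parental isolates is far beyond bad luck at the expected one in two, so a robot would probably just collect more of them.

Run two fresh constructions at 30°C, one in PYE and one in M2G, both with xylose. Keep each in its own medium for recovery, integrant selection, outgrowth, counterselection and patching. Give M2G plates three to five days. Genotype about 24 resolved isolates per medium with primers outside the arms, then test hits for xylose dependence.

If only M2G works, use it again when adding your sensor constructs. If neither works, examine complementation. Extending the OpgH precedent to your gene is only a cheap precaution, and the osmotic mechanism itself remains unconfirmed.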